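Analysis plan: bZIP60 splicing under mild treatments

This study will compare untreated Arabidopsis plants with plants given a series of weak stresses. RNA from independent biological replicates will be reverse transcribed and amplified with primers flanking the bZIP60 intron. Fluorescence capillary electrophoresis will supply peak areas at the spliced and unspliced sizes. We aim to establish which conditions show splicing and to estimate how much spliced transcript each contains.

Taking peak areas at face value would overstate low-level splicing and could assign IRE1 activity to plants with none detectable, because unspliced template also yields a faint spliced-size peak.

Every PCR and capillary run will therefore carry a no-template reaction and fresh genomic DNA replicates matched to the samples' unspliced input. A no-template peak will trigger cleanup and repetition. The detection limit will be the genomic mean plus three standard deviations, and stable genomic background will be subtracted.

The unspliced peak is expected to saturate, so we will estimate copies instead of percentages. Standards of 1 to 1,000 copies of in vitro transcribed spliced RNA will be reverse transcribed and amplified like the samples. Within the linear range, spliced copies per microgram equal N × D / m − B, where N is interpolated copies, D is the cDNA dilution factor, m is micrograms of input RNA, and B is genomic background on that scale. Whether excess unspliced template biases this estimate is unknown.

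Samples whose uncorrected signal passes the limit will receive an estimate, and the rest will be listed as "not detected above background."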